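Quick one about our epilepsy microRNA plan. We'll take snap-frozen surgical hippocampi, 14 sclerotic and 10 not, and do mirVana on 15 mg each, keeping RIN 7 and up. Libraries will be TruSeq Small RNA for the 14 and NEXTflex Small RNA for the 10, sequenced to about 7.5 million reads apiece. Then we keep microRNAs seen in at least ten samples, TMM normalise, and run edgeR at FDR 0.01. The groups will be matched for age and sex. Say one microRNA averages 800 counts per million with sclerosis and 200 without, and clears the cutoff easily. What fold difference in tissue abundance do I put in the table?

On its face, 800 over 200 is fourfold, or a log2 fold change of 2. For that to describe the tissue, though, this microRNA must be captured with about the same efficiency in both groups, and all your sclerotic samples get TruSeq while all the others get NEXTflex.

Those kits capture microRNAs differently. Adapter ligation depends strongly on the sequence and structure of the RNA and adapter. TruSeq uses fixed adapter ends, whereas NEXTflex uses randomised ends to reduce that bias. The same RNA can give several-fold different counts for an individual microRNA, sometimes more than tenfold, in either direction. Your fourfold could be entirely due to the kit, or could conceal a larger or even opposite biological change.

Nothing downstream fixes this. TMM applies one scaling factor per library, so it can't remove a sequence-specific bias. Matching for age and sex and filtering on RIN don't touch it. A consistent kit effect will clear FDR 0.01 easily, and you can't add kit to the edgeR model because kit and diagnosis are the same variable.

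Since you haven't made the libraries, use one kit for all 24, with both groups mixed across preparation batches and sequencing runs. I'd choose NEXTflex for its lower ligation bias, but with either kit the bias would largely cancel when comparing the same microRNA between groups. If you must use both, split each group evenly between them and include kit in the model. If any libraries do get made under the current plan, remake one group's or measure the candidate by RT-qPCR in all 24 RNAs.

As planned, you have no tissue fold difference to put in the table. You'd have a fourfold difference in normalised reads, with sclerosis and library kit inseparable.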